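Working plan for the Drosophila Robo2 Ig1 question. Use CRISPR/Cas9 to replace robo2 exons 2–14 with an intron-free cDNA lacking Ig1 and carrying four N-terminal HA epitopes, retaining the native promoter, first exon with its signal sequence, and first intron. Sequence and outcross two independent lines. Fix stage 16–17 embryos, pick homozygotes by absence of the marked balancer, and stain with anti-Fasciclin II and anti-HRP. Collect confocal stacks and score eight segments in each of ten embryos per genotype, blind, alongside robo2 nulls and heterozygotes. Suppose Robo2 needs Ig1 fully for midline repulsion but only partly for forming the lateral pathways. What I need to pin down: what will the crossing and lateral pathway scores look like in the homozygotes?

Picture a neuron in a homozygous embryo. It switches on robo2 from the native promoter, sends the receptor into the secretory pathway with the native signal sequence, and extends its growth cone towards a midline releasing Slit. Without Ig1, that receptor cannot bind Slit. Robo1 still works, so most axons stay on their own side, but some cross. Later, axons sort into longitudinal tracts, where the remaining receptor can still do part of its job. By stage 16–17 these choices have been made, and fixation preserves the accumulated errors.

One concern is that the neuron might receive too little receptor because the introns are missing or the tag interferes. That would have to reduce function substantially to erase the partial lateral activity. With the promoter and first intron retained and only a small epitope added, it is unlikely, although a matching full-length HA-tagged cDNA knock-in is the clean way to attribute defects to Ig1.

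Another is that the shortened receptor might linger in cell bodies instead of reaching axons. Anti-HA staining would show this. It would affect whether you blame lost Slit binding or altered delivery, but either is a consequence of deleting Ig1, and your supposition already allows some lateral function to survive.

I would therefore expect both homozygous lines to show ectopic FasII-positive midline crossing at about the null frequency, clearly above the near-zero level in heterozygotes. As a rough estimate, that means a fifth to a third of segments, since Robo1 protects the rest. Lateral pathway defects, seen as breaks in the outer FasII tract or fusion with the intermediate tract, should be more frequent than in heterozygotes but less frequent than in nulls. The anti-HRP scaffold should look broadly intact. Score crossing per segment and lateral defects per hemisegment, using your own nulls as the benchmark for each.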